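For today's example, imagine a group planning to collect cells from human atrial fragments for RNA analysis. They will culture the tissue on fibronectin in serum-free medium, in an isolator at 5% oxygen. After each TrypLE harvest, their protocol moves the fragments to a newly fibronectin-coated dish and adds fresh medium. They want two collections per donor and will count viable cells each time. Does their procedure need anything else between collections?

They should follow the protocol as written, with no additional coating step.

Some of you will remember that serum-free atrial explants in an isolator can give a normal first harvest and almost nothing afterwards. That happens when the tissue stays in the harvested dish and is merely refed. Cells can keep coming out, but they seem unable to hold on, probably because the enzyme has removed the fibronectin. For those cultures, we recoat after collection with 10 µg/mL fibronectin in saline for 30 minutes, and we get a robust second harvest.

Now ask which surface this group's second outgrowth will meet. It belongs to a new dish, freshly coated and never exposed to a harvest. The transfer already supplies the fibronectin that a recoat would provide. Coating it again would spend reagent and half an hour duplicating a step.

So they prepare the next coated dish, collect and count the outgrowth, move the fragments across and add complete serum-free medium. When the new outgrowth is ready, they take their second collection in the ordinary way.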